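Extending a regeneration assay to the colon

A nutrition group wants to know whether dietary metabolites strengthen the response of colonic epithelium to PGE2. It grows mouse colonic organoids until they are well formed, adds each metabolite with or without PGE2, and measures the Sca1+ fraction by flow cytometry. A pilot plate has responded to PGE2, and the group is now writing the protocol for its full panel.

Stain untreated cultures for nuclear YAP daily through at least Day 4, and add the metabolites before the signal falls. In mouse small intestinal organoids, spontaneous YAP activity fades after roughly 72 hours, so an enhancer that sustains it can work from Day 1 yet fail from Day 3. PGE2 works at both ages, which means that a responsive pilot cannot exclude missed enhancers. This behavior is established only for high-dose melatonin, and colonic timing may differ. Compare early and late addition, with equal exposures and age-matched controls, before rejecting a metabolite.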